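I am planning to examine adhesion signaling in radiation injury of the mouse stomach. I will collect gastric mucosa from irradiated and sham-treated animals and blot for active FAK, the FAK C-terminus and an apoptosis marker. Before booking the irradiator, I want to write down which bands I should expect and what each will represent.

I expect active FAK to fall and a band near 40 kDa to rise. It will look like cleavage, but irradiated mouse gastric mucosa induces FRNK, a C-terminal FAK relative made from its own transcript. Even active caspases would not make it a fragment. To exclude cleavage, I would stress cells lacking FAK but retaining the internal transcription unit, as with a Fak exon 15 deletion, and see whether the band still appears. I will save mucosa for RT-PCR of FRNK's unique noncoding exon, and map no sites unless the band requires FAK.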